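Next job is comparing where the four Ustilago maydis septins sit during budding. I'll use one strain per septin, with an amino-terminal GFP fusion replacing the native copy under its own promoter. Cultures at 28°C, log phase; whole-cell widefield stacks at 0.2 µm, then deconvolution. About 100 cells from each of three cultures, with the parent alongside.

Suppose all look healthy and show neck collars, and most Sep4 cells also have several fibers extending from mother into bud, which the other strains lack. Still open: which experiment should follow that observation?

My first thought is whether GFP could be clumping Sep4 into fibers. That would need the tag to drive substantial misassembly, which I'd mainly expect with overexpression or a poorly functioning fusion. Here the fusion is the only copy, runs from its own promoter, reaches the collar and supports healthy growth. The same tag produces no fibers on three related proteins. A Sep4-specific tag effect isn't excluded, but several fibers consistently running from mother into bud look much more like organized structures than aggregates.

Could deconvolution invent them? It can sharpen noise, but hardly into long, continuous fibers in just one strain, and I can glance at the raw stacks.

So I'd take the fibers as real and next ask what organizes them, since their path resembles that of microtubules or actin cables. I'd image GFP-Sep4 with red-tagged tubulin, then treat briefly with benomyl, latrunculin A or solvent, confirming that each target disassembles and scoring fibers before treatment, during it and after washout. Loss and recovery with one drug would indicate dependence on that system, while persistence would suggest the fibers are maintained independently. After that, I'd delete the other septins individually to see whether Sep4 needs them to form fibers.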